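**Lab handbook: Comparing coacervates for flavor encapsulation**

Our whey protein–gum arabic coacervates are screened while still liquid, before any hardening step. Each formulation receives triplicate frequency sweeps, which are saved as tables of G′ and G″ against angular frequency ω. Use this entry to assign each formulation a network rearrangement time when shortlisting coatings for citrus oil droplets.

The customary estimate is the inverse of the frequency where G′ = G″, but it can be tenfold too short or worse. It shifts toward fast conformational motion once that mode's viscosity exceeds roughly a quarter of the network's. How often this affects food coacervates is uncertain, so test each formulation.

1. Set aside gelled, rapidly aging or power-law samples, because they may lack a single rearrangement time.
2. Fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] jointly with two modes, which separates fast from slow motion. Use rad/s, nonnegative viscosities ηᵢ and times τ₀ < τ₁.
3. Simplify to τ₀ = 0 or one mode if residuals and an information criterion allow, since unnecessary parameters destabilize the fit.
4. Bootstrap the replicates, and extend the sweep downward if it misses 1/τ₁, because extrapolated times are unreliable.
5. Compare η₀ + η₁ with low-frequency G″/ω, as both should give the total viscosity.
6. Shortlist by τ₁, so that every coating is judged on its slow mode. Record τ₀ and η₀/η₁ too, and leave differences within error unranked.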